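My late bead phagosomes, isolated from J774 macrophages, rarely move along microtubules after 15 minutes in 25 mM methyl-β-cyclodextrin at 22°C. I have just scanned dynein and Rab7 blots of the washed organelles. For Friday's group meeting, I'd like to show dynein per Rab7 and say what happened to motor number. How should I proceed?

That plot could show a doubling that never happened. Cholesterol extraction strips roughly half the Rab7 and flotillin but leaves dynein bound, giving 1/0.5 = 2. The motors become less clustered, and movement can fail without any leaving.

Reload equal bead numbers, matched by OD600 against a bead standard curve, and report each unsaturated band separately. Then trace dynein staining around at least 20 phagosomes per condition, blind. An unchanged mean supports retention, and a lower standard deviation along the rim suggests dispersal. Labs disagree on retention, so let these measurements decide.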